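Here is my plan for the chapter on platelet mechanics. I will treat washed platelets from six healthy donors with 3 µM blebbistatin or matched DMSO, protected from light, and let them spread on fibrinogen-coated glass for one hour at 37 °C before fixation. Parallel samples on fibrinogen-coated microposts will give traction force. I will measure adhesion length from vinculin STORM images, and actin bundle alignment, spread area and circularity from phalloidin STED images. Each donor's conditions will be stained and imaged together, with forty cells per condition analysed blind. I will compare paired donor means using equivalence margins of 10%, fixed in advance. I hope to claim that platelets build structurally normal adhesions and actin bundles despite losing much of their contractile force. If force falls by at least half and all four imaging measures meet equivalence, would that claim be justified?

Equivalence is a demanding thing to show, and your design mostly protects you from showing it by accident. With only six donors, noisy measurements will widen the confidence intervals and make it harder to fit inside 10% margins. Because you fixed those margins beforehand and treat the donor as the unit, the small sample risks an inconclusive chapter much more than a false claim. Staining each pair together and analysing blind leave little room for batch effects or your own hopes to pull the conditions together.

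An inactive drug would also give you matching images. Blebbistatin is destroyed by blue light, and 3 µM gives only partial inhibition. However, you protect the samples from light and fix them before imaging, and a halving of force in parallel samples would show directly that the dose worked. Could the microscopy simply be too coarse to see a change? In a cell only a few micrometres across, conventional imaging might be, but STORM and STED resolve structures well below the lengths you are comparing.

Your endpoints, however, make little use of that resolution. Length, alignment, area and circularity describe extent and direction, and none reports how the material inside is arranged. Myosin pulls actin filaments together and loads adhesions, so a weakened platelet could build loosely packed structures of normal size and pass all four tests.

Reasoning shows only that this gap exists. What has been found experimentally in platelets, on limited evidence, is that about 3 µM blebbistatin leaves shape nearly unchanged while bundles hold less actin for their width and vinculin nanoclusters become larger and sparser. Your own images can show whether that happens here.

So those results would not justify calling the structures normal. Add background-subtracted phalloidin intensity per bundle width from STED line profiles, and vinculin nanocluster area and localisation density from STORM. Keep acquisition and clustering settings identical within each donor, and set margins before unblinding. Unless these measures also meet equivalence, claim only that shape, alignment and adhesion length are preserved despite the loss of force.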